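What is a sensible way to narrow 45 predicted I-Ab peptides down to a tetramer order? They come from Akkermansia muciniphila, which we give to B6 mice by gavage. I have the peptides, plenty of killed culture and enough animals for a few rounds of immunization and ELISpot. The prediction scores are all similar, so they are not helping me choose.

Immunize with the peptides and save the killed culture for the plate. Injecting bacteria may reveal a dominant epitope, but others can have too few responders to register. Peptide priming multiplies those cells, so you can see whether they recognize naturally processed bacteria.

Give five groups nine peptides each, subcutaneously, using 100 µg per peptide and 25 µg LPS in incomplete Freund's adjuvant. Add adjuvant-only controls. After 12 days, plate 500,000 node and spleen CD4 cells with 300,000 irradiated naive splenocytes. Set up separate wells for peptide trios (25 µg/mL), whole killed bacteria (titrate around 10⁸), medium, irrelevant peptide and ConA. Read IFN-γ about 46 hours later. Take promising trios into new mice and narrow them to individual peptides.

With medium subtracted, a winner must beat the controls on both peptide and bacteria. Your strongest peptide may never be presented naturally.

Experience with this is limited to one species, so order two tetramers if you can, and check enriched mesenteric node cells for more CD44-high CD4 binders after colonization than after sham gavage.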